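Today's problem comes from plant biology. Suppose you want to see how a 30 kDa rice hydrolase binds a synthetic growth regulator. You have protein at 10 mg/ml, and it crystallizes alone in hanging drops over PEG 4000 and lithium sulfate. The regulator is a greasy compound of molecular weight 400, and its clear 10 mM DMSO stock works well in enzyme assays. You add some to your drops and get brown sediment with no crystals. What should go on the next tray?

A hasty report would say that the complex does not crystallize, when the complex may hardly have had a chance. A clear stock shows only that the compound dissolves in DMSO. In the drop, DMSO is diluted about elevenfold and loses most of its solvent power. That leaves nearly millimolar ligand in salty water, where it can precipitate heavily enough to prevent crystal growth.

You will be tempted to add less, but that can leave binding sites empty. Change the stock solvent first.

For one milliliter of vehicle, mix 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Cremophor is a surfactant, and it probably holds the ligand in micelles after dilution.

Next, dissolve the dry compound in this at 10 mM. The microliters per milligram are 100,000 divided by the molecular weight, so we need 250. Mix 1 µl protein with 1 µl reservoir, add 0.2 µl stock, and equilibrate over your usual reservoir.

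Each starting concentration is the stock concentration times the volume added, divided by 2.2 µl. We get about 0.9 mM ligand and 0.15 mM protein, a sixfold excess, although micelles may lower the free ligand concentration.

Set up the new vehicle beside DMSO, and give each a drop without protein and a drop without ligand. Precipitate without protein points to insoluble ligand. Precipitate without ligand suggests that the protein tolerates the vehicle or reservoir poorly. You need these controls because the evidence for this recipe is thin, and its proportions may not be the best ones. Wherever DMSO already gives bound crystals, keep it.

Finally, if crystals grow, calculate an omit map, because they may contain only protein. Above all, judge a solvent by what happens in the drop.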